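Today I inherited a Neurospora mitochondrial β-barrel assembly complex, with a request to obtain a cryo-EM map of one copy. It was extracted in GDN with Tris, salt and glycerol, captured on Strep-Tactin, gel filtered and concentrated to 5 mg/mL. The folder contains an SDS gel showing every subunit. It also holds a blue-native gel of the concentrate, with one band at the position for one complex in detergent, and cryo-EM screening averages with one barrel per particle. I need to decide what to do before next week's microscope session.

My priority is to freeze good grids from this batch while it is fresh. I will vary the blotting time, look for thin ice with well-spread particles, and reserve the best grids for collection.

I did consider whether the purification needed changing. Complexes of this family can pair upside down through exposed barrel edges once they are in detergent, which costs particles and makes the gate conformation hard to interpret. If that were happening, I would start again with 200 mM arginine from solubilization through affinity elution and leave it out at gel filtration. A thermal unfolding and aggregation screen could suggest other additives to test on native gels.

However, this material is already monomeric at the concentration I will freeze. The native gel was run on the final concentrate, and the screening averages agree with it. An additive would have no pairing to suppress, and repurifying would only spend time and membranes.

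I will keep the existing buffers and proceed with ordinary particle picking, classification and refinement.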